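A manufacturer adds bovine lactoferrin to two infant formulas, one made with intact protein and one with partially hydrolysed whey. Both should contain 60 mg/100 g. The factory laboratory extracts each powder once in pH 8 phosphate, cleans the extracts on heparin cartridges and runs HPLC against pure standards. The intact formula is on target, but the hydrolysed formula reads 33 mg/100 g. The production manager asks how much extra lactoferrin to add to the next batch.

**1. Should the dose be multiplied by 60/33?**

It should not be changed yet. Lactoferrin may cling to food components, and calcium inhibits its capture on heparin. Pure standards correct neither loss. Plain phosphate often works well, but with partially hydrolysed formula it may recover nearly everything or only about half. Laboratories disagree, and the cause is untested.

**2. What must the laboratory establish first?**

It must measure recovery in each formula. Spike portions at levels bracketing the target, and extract spiked and unspiked portions twice in warm 0.2 M phosphate at pH 8. Percentage recovery is 100 × (spiked result − unspiked result) / amount added.

Below about 90%, compare spikes added before and after extraction to separate extraction losses from column losses. Prepare fresh phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusting it to pH 6.0 last. Heparin binding tolerates this much urea. The additives work best together and recover less as pH approaches 8. Evidence for this recipe is limited, so confirm that standards bind and repeat the spikes. Because the target is below 100 mg/100 g, consider two or three extractions even with additives.

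**3. How is the dosing decision then reached?**

Homogenise the powder in the validated buffer, check the pH and centrifuge. Re-extract the residue and pool the aqueous extracts. Load onto heparin, wash, and elute with buffer containing 1 M NaCl. Separate on wide-pore C4 with water and acetonitrile, each containing 0.1% trifluoroacetic acid. Read at 280 nm against 10–250 µg/mL standards, requiring r² of at least 0.995.

Content in mg/100 g is C × V × D / (10 × m), where C is eluate concentration in µg/mL, V is eluate volume in mL, D is total extract volume divided by volume loaded, and m is grams of powder.

Consider a higher dose only if the shortfall persists with good recovery. Investigate processing too, since a fresh spike cannot show that denatured lactoferrin is recovered.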